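A glance at isolated leaf cells kept in darkness could persuade you that a certain membrane protein belongs in the chloroplast's fluid interior. It has actually stalled there, probably because entering the internal membranes requires a proton gradient generated by light.

Immune cells offer a similar trap. Macrophages rich in the channel CALHM6 show no detectable ATP release through it under a treatment that opens a related channel, probably because it remains inside the cell. In each case, abundance says little about whether a molecule is at its post.

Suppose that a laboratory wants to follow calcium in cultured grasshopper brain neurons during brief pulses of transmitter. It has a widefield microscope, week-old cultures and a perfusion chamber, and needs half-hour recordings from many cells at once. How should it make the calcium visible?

An indicator also has a post, the cytosol, and fluorescence from anywhere else can make lively cells look sluggish. Dyes supplied as AM esters cross membranes unaided, so unlike those proteins they need no cue to arrive. The choice turns on which one stays.

Cultured migratory locust neurons rapidly pack several common AM dyes into internal compartments and expel them, defeating recipes that serve other insects. Other grasshoppers may do likewise. Begin with Cal-520 AM, which works in the locust, at 8 µM for 90 minutes at 30 °C. Look for an even, lasting glow, then admit calcium with the ionophore calcimycin at 5 µM. Trust the recordings only if the cells brighten clearly.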